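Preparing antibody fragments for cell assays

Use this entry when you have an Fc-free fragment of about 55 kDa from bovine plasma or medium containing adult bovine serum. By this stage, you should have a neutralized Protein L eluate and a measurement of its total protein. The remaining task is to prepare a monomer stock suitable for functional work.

1. Assay the eluate for bovine IgG, because it can carry over despite what Protein L binding charts suggest.
2. If IgG is present, run the sample through Protein G in PBS, pH 7.2, and keep the flow-through. IgG sticks, while Fc-free product should pass. Confirm its recovery.
3. Perform size exclusion and reject the dimer shoulder, because albumin–product complexes elute early.
4. Compare reduced and nonreduced fractions on silver-stained 8% gels, then pool the cleanest. Bovine kappa dimers accompany the monomer but should shift from about 50 to 25 kDa on reduction.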